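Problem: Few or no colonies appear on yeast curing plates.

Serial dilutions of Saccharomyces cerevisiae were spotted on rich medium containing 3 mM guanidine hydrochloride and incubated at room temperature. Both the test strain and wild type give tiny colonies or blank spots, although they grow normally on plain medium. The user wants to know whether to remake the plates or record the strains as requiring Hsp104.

Check the temperature before doing either. Wild type tolerates 3 mM at 30°C but can be severely inhibited near 22°C, so fresh plates may fail too. Retest the batch at 30°C and work there if possible. For cooler work, the evidence is too limited to specify a dose. Test 0, 0.5, 1, 2 and 3 mM at your working temperature and dilutions, as streaks look deceptively healthy. Keep the highest dose that reliably yields individual colonies, and verify curing with a prion reporter. Report Hsp104 dependence only if deleting the gene reproduces the defect without guanidine.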